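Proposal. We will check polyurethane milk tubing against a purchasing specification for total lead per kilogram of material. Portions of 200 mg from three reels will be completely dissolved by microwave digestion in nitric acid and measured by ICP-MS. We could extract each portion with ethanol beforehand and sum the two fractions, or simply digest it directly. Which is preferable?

Review. Relying on one reagent gave me pause, since a liquid can miss whatever it fails to draw out of a solid. In elastomer release tests, 3% acetic acid can leave behind lead that 50% ethanol removes, so an article passes when it should fail.

That error requires an undissolved piece in which the metal can stay. Your digestion leaves none, and your specification concerns total content. Any lead that ethanol could have extracted is already in the digest.

Take the direct route. Run your normal digestion blanks and reference material, convert the readings to lead per kilogram of tubing, and compare them with the specification.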